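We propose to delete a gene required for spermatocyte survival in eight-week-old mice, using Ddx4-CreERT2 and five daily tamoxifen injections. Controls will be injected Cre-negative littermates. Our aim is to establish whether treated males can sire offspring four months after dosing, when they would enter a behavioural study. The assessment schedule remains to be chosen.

Review: Assessing an induced knockout months later would often trouble me, since early effects can be erased by cell turnover. Spermatocytes may lose the protein within days and die, leaving escapers that make both deletion and phenotype look weak. A study of the protein's meiotic role would need to catch the cells before that collapse.

All of this may happen here, but the question concerns fertility at four months. If escapers have restored sperm production by then, that is part of the true answer, and early samples couldn't change it. Simply pair each male with two proven females at four months, record plugs and litters, and compare with the controls.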